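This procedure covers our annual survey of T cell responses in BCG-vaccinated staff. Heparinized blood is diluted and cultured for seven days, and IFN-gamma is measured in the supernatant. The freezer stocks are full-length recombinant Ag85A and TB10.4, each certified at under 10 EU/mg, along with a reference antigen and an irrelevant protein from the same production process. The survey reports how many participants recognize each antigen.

Week-long blood cultures can miss responses when the stimulus is a peptide pool, probably because short peptides are degraded. Our stocks are intact proteins, which suit this assay, so follow the standard procedure.

1. Confirm endotoxin exposure using EU/mL = EU/mg × µg/mL ÷ 1,000. At 5 µg/mL these stocks contribute under 0.05 EU/mL, within the precautionary limit of about 0.1.
2. Prepare 1 mL cultures containing 5 µg/mL protein and blood diluted 1:10 in RPMI with glutamine.
3. Include medium, mitogen, reference antigen and irrelevant protein. These show background, cell function, antigen-specific responsiveness and effects of production contaminants, respectively.
4. Incubate for seven days at 37°C in 5% CO₂ to allow responding cells to multiply, then assay the supernatants.
5. Subtract each person's background and apply thresholds from unexposed donors, which allow for nonspecific responses. Report negatives normally when the controls pass.

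Evidence for the peptide problem is tentative and inconsistent between laboratories. Anyone proposing to change our stocks should first compare both formats, overnight and at seven days, in known responders.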